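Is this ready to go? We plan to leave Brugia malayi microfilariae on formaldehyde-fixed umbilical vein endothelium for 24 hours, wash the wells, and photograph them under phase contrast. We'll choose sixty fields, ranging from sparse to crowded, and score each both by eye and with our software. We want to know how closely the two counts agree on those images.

Using a preserved material in place of a living one always makes me pause. Its preparation can add an effect of its own, which distorts any comparison that treats it as neutral.

Aldehyde-fixed endothelium can hold ten or more times as many microfilariae as live cells, swamping any contribution from cell activity. Experience differs between labs, so someone studying that contribution would need to check for the increase and use verified, azide-inactivated cells.

But the error needs fixed wells to stand as a baseline for living ones, and you are comparing two readings of the same photograph. Any extra worms are there for both the observer and the software, and you already select fields across a range of densities. Go ahead with the fixed plates, score all sixty images both ways, and report the paired differences.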